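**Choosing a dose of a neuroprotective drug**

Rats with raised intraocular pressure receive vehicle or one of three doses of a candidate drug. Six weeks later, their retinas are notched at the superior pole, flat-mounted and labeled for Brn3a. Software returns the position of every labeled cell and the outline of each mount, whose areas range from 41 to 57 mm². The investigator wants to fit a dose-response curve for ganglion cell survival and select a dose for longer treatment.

The curve requires densities from matching anatomy. Dissection removes variable amounts of the sparsely populated periphery, raising whole-mount density and lowering total counts. If poorly protected retinas tear more, their inflated densities flatten the curve.

Express each tissue pixel as distance from the optic disc and angle from the notch. Close the relief cuts by dropping their empty pixels within thin concentric rings, carrying the counts along. Align all masks at the disc and take their intersection across every dose group. Divide each retina's count within that intersection by its area, and fit the curve to one value per rat. The chosen dose reflects protection in this region only.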